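A fly physiologist would naturally assume that the longer young females stay in cold, short days, the more firmly their ovaries shut down. Yet arrest can be deepest at around three weeks, after which yolk returns without rewarming. The cold is unchanged, but its hold probably weakens.

Likewise, an engineer might expect steady silencing from a hairpin RNA built into the genome of the microbe Schizochytrium. Instead, the target gene's transcript creeps back as the culture ages, possibly because the host lacks an enzyme that amplifies silencing.

No common mechanism is implied, but in each case a treatment does less after long acquaintance.

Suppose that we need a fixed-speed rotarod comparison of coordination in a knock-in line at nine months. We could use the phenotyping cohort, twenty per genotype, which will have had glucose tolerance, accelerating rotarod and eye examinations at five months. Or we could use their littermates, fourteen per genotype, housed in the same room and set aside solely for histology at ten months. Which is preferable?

The larger cohort would be meeting the rod again, so it corresponds to the long-chilled flies or the old culture. Practised mutants may stay on as long as controls, and we would miss their impairment. Unlike cold or silencing, though, the exposure here is the test itself, so following the same mice more often would only add training.

Choose the littermates. Although the evidence covers just one line, a handful of accelerating trials given to both genotypes may erase a visible deficit across all fixed speeds.

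1. List every animal's motor tests, with ages and trial counts. Don't assume that months of rest undo learning.
2. Test the naive mice at 20 to 32 RPM before any other motor task.
3. Inspect results by trial and sex before pooling.
4. If experienced mice must be used, add an unfamiliar motor challenge, and state their training alongside any null.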